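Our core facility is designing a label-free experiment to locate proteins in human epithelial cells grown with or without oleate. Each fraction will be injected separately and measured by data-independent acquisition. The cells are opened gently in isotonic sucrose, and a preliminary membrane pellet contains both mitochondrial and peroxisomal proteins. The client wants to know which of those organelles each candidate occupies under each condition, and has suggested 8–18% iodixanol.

Whatever the detector, proteins follow their organelles, which pellet at rates proportional to diameter² × excess density. Doubling diameter quadruples speed, so mitochondria can peak earlier than peroxisomes without any pellet being pure. Equilibrium banding discards this probable size advantage. Therefore, take nine sequential pellets, reaching about 120,000 × g, plus supernatant, and match candidates to markers using fraction signal divided by total signal. Expect weaker peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion separation. Pilot the markers first, since evidence is limited and mixed, and denser gradients work well on prefractionated mouse liver.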